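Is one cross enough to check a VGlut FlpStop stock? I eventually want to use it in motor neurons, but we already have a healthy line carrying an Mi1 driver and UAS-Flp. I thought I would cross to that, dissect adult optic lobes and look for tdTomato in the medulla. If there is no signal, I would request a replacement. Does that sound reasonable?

The detail that stands out is VGlut paired with Mi1. That allele gives no red cells in these cholinergic neurons, even with GAL4 and Flp, although it labels many neurons with a pan-neuronal driver. Your test would reject a working stock, and the replacement would fail it too. Silencing of the reporter along with an unused glutamatergic gene is a possible reason, but it has not been tested.

Cross to nSyb-GAL4 with UAS-Flp instead, and stain adults 5–7 days after eclosion, with no-Flp flies alongside. If red neurons appear only with Flp, the allele can invert and express tdTomato. If none appear, the result is inconclusive, so check the cassette by PCR before asking for new flies.

Then pilot the pairing you actually need. Combine the allele, your motor neuron driver, UAS-Flp and a separate UAS-GFP, and count red among green in several animals. You can set this up straight away. If most motor neurons are red, go ahead and analyse them, with no further need for the nSyb cross.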